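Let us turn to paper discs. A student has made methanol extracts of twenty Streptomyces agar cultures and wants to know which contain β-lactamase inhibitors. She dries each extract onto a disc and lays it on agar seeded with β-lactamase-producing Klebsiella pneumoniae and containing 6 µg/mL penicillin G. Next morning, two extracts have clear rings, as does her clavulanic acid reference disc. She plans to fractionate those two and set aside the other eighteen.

Ask yourselves what has to happen for a ring to form. Enough penicillin must survive the enzyme to stop the bacteria. If an extract blocks only part of the enzyme, the remainder can probably dispose of a small dose, and the lawn grows right up to the paper. Supply ten times as much penicillin, and that remainder may no longer cope. This holds whether the inhibitor diffuses from a plug or a disc. Her reference disc cannot warn her, because strong inhibition shows at either dose.

So before setting anything aside, she needs three plates, at 0, 6 and 60 µg/mL. She takes 100 mL portions of indicator agar and adds nothing, 10 µL or 100 µL of a 60 mg/mL penicillin G stock. Each plate receives equally loaded extract discs, a dried methanol blank and, ideally, a known weak sample. She incubates them together.

She looks first at the background. The blank must leave no ring, and growth at 60 must be confluent. Otherwise, for a thin lawn, she titrates down to the highest dose that gives even growth. Sixty has support from very few strains and is no proven optimum, so this comparison is also her check that it helps with discs.

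Now she reads across. Clearing without penicillin reveals an antibiotic, which might conceal an inhibitor. Clearing that needs penicillin and appears at both doses gives her a candidate. Clearing only at 60 suggests the weak or scarce inhibitor she was about to abandon.

Finally, she checks that candidates block nitrocefin hydrolysis by cell-free Klebsiella extract, against a methanol control. To learn whether clavulanic acid is present, she runs HPLC on aqueous extracts derivatized with imidazole. Extracts with no rings enter her notebook as "not detected," together with the medium, culture age and penicillin doses.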